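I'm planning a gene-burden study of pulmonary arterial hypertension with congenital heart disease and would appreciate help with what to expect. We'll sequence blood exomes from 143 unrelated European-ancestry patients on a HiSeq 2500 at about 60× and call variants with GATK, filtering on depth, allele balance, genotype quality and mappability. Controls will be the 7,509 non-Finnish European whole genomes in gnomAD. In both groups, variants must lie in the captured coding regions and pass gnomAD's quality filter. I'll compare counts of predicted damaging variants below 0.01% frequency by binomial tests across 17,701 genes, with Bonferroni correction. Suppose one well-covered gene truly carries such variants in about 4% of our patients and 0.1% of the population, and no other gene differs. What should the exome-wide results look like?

Let's put in the counts first. We expect about six carriers among 143 patients and seven or eight among 7,509 controls. Under the null, each variant has a 1.9% chance of falling in the patient group. Six out of fourteen gives a binomial p of roughly 1 × 10⁻⁷, against a Bonferroni threshold of 2.8 × 10⁻⁶.

Now we should ask whether comparing exomes with separately processed genomes could create or erase that signal. Detection will differ somewhat, but we have restricted both groups to the same coding regions and applied a shared quality filter. Our gene is well covered, and its enrichment is fortyfold. Residual differences of roughly 10% barely alter that, and we would need to favour patients by about 1.7-fold before correcting for it cost those counts their significance. For a null gene with the same background frequency, we expect 0.14 patient carriers and need about five for a hit, which a modest detection bias will not supply. Poor exome coverage would mostly lower patient counts. We can confirm comparability from rare synonymous rates and inspect the reads behind any hit.

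The larger uncertainty is how many carriers we happen to recruit. With seven or eight control carriers, five patients just about clears the threshold, while four gives a p of roughly 5 × 10⁻⁵ and misses. We will draw four or fewer about a third of the time, so power is roughly 60–70%.

The likeliest result is therefore one exome-wide significant gene, with about six patient carriers, roughly fortyfold enrichment and p near 10⁻⁷. The other genes should stay below significance, following or falling under the QQ diagonal because counts are sparse and many genes have no patient variants. If we draw fewer carriers, the true gene will probably still rank at or near the top without passing correction.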